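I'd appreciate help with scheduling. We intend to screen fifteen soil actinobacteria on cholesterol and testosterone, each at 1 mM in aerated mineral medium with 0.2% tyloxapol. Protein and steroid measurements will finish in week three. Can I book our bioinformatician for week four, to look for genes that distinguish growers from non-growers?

Your groups will come from putting diverse strains through one recipe, which sorts candidates partly by how well that recipe suits them. When proteins are packed in silica for storage, acidic ones can seem unrecoverable in the standard buffer, yet be captured in glycine. Tyloxapol is your standard buffer. It could put real degraders among the non-growers and obscure the genes you want.

Allow a second culture round first. Some pairs need methyl-β-cyclodextrin specifically, and neither solubility nor growth on your other steroid reveals which. Check carrier tolerance now, then retest every negative pair with 0.5–1.5% methyl-β-cyclodextrin and with no carrier, including steroid-free and uninoculated controls for both. Count reproducible net growth with removal in any condition as positive, and book the analysis for about week seven.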